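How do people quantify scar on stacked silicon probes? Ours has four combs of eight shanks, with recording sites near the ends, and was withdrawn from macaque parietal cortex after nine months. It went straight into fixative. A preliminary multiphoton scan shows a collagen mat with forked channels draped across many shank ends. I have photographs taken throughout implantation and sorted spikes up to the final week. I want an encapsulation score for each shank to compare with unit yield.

Tissue reaches an explanted probe by growing there or by coming away with it. Your shanks had to cross the pia, a collagen-rich membrane that can detach during withdrawal and end up over their ends. Collagen imaging shows both pia and scar, so scoring the whole mat could greatly inflate fibrosis. Masking the channels, which are probably vessels, leaves the membrane and discards your best clue.

1. Before cleaning, acquire tiled second-harmonic stacks of the entire device. Use side views to locate tissue at the base, shafts, and ends.

2. Trace the vessel walls while looking toward the shank ends.

3. Use a photograph of the seated probe to mark the shank grid on a pre-insertion photograph. Mirror your tracing and overlay it. This is the decisive step, because matching paths indicate pia that existed before implantation. Support for the test is slim and visual, so verify that offset or rotated overlays fit worse.

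4. Examine recordings from the matched shanks. Large spikes support entry into cortex, with pia moving over the sites at removal. Check the last sessions, because meningeal growth can slowly lift a device. Poor recordings cannot distinguish displacement from failed penetration.

5. Search separately for new growth, since pia and scar can coexist. Your prompt fixation allows a nuclear stain. Densely cellular collagen running from the base along the shafts without clear vessels suggests encapsulation, although it is not diagnostic.

6. Report adherent tissue on each shank as pial, probably fibrotic, or unresolved. Leave pia out of the encapsulation score, then compare scores with unit yield both including and excluding unresolved shanks.

If the vessels cannot be traced or the photographs do not show the site, the test does not apply. Describe the mat as collagen-rich adherent tissue whose origin and position in the living brain are undetermined.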